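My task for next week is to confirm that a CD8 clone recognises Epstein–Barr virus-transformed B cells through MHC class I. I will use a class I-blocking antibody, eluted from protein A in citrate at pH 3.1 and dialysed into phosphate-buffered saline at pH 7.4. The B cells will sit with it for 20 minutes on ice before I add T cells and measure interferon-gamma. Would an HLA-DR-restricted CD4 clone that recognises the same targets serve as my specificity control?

I need a control response that the treatment should leave alone, so I should think through everything that touches the targets.

The mention of pH 3.1 catches my eye. When Epstein–Barr virus-transformed B cells themselves spend 20 minutes on ice at that pH, they lose T cell-detectable epitopes from both class I and class II, although they survive and later present again. If I were using acid to silence class I, the CD4 response would disappear too, and I could wrongly conclude that I had killed my targets.

But the acid in my plan belongs to the antibody purification. Dialysis removes it before the antibody meets any cell. My targets will see only neutral buffer and an antibody that binds class I, so the CD4 clone is a sound control.

I will test both clones with blocking antibody, an isotype-matched antibody and no antibody, keeping the antibodies present during the assay. I will take a selective fall in the CD8 response as evidence of class I restriction, and run the experiment as designed.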